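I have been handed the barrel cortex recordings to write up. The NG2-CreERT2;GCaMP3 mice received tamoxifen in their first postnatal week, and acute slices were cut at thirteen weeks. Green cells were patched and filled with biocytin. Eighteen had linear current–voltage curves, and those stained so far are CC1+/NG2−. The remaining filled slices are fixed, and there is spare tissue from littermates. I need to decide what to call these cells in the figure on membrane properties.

My first thought is to write "mature oligodendrocytes," since three months is ample time to make myelin. But differentiating cells already have linear curves and are CC1+/NG2−, so neither observation settles it. What matters most is how the cells were chosen. In this line, native GCaMP3 fluorescence fades with maturation. Anyone aiming at green somata will tend to pass over myelinating cells, however old the mouse. I should expect most of these eighteen, possibly all, to lack myelin basic protein (MBP).

I will stain the remaining fills for MBP, CC1 and NG2, dividing markers among cells if channels run short. The slices are thick, so I will use 1% Triton and four nights in primary antibody. A negative will count only where neighboring myelin stains at the same depth. Then I will follow each branch through confocal sections about 0.3 µm apart, because a projection could lay another cell's myelin over my fill.

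NG2+/CC1− cells with rectifying curves and sodium currents will go down as precursors. Linear, CC1+/NG2− cells with ramified, MBP-negative branches will be premyelinating. Any cell whose filled processes continue into MBP+ sheaths is myelinating, whatever I expected. Where I have no MBP or sheath evidence, the legend will say "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence."

The evidence for fading is qualitative and its mechanism is unknown, so I will check our spare tissue with anti-GFP amplification. Myelinating cells that appear only after amplification would support a selection bias. I must not claim that the cortex lacks such cells just because our recordings do. If we want their membrane properties, we need a reporter verified to stay bright in them.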